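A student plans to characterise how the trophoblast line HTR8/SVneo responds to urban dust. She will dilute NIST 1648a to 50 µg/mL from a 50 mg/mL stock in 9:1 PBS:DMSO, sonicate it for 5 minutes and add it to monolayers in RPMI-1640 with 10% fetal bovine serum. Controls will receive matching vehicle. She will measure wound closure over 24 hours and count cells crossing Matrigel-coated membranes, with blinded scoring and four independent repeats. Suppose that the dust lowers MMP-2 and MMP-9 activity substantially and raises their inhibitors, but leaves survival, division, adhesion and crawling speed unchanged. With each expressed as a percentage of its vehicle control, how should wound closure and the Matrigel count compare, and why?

The two assays place different demands on the cells. Closing a wound requires adhesion, crawling and some division across an open surface, all of which are stipulated to be unchanged. Crossing Matrigel also requires passage through a basement membrane matrix rich in type IV collagen, a substrate of MMP-2 and MMP-9. Lower enzyme activity and higher inhibitor levels should therefore selectively impede invasion.

One concern is that cells can squeeze through Matrigel or use other proteases. To erase the difference, these routes would have to compensate almost completely. That is plausible with a thin or patchy coat, but with a continuous barrier they are more likely to leave some residual invasion, particularly as the raised inhibitors also restrain other metalloproteinases. Another concern is that settled dust could obstruct the pores. At 50 µg/mL, a typical insert receives only roughly 10 µg, spread above the gel and cells, so extensive blockage is unlikely.

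Wound closure should thus remain near 100% of its vehicle control, while the Matrigel count should fall clearly below 100%, though not to zero. The size of the fall depends on the coating and cannot be calculated from these facts. The difference reflects impaired matrix degradation with preserved motility.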